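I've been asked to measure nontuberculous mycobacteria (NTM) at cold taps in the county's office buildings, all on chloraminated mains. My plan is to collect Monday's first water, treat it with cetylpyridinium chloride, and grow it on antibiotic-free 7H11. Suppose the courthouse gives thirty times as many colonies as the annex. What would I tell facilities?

I couldn't yet claim thirty times the NTM. Cultured like this, one chloraminated network's low-count buildings yield mostly NTM, but under a tenth of first-draw isolates from its heaviest-growing taps are confirmed by MALDI-TOF mass spectrometry. The courthouse could be similar. I'll acid-fast stain about 20 random colonies per sample and identify a few. If many aren't confirmed, I'll identify at least 10% at random and multiply each count by its own NTM fraction. Facilities will get both figures, with an explanation that a small adjusted count doesn't mean scarce NTM.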